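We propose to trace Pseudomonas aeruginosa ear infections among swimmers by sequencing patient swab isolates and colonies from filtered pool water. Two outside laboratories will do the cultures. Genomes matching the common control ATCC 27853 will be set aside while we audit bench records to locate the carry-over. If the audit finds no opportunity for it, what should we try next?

Review: The audit presupposes its answer, namely that a copy of a standard strain must have entered during testing. Organisms in widespread laboratory use can sometimes be found outside as well, barely altered, possibly after repeated escapes. Salmonella Typhimurium ATCC 14028 is one example. For your strain this is just a possibility, but if it applies, further audits would find nothing while real patients and a colonised pool stayed excluded.

Sequence identity alone cannot prove carry-over, so restore those patients as provisional cases. Send fresh swabs and water to a laboratory without 27853. Compare whole assemblies with the stock for engineered markers and acquired plasmids or prophages, and ask about both swimming and laboratory exposure. Then seek verified recoveries by other independent laboratories that don't use the strain, which would support circulation. Link patients to a pool only with supporting exposure histories.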